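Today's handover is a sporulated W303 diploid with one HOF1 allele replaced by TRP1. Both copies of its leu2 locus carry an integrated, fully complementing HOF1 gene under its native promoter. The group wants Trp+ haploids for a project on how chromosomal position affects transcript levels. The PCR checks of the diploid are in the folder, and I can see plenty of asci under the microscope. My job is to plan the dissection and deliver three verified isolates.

Seeing a HOF1 deletion in W303 makes me stop and think about plates. When spores of this background have no functional Hof1, keeping them at 25°C is not enough. They die on YPD, although most can form colonies on synthetic glucose medium. Such spores need fully supplemented synthetic plates from dissection onward.

Will any of my spores actually lack the protein? Both homologues carry the working gene at leu2, so every spore inherits one copy, whichever allele it receives at the native locus. The copy is integrated and will not be lost as a plasmid might be. My Trp+ segregants will therefore make Hof1, and I have no reason to keep them off rich medium. The routine procedure applies.

First, I will treat a little of the culture with Zymolyase until the ascus walls loosen, then spread it gently along one edge of a YPD plate containing our usual extra adenine for W303.

Second, I will separate ten tetrads and grow them at 30°C for two or three days. I expect mostly sets of four similarly sized colonies.

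Third, I will replicate to medium without tryptophan and to mating testers. I will take candidates from complete tetrads with two Trp+ and two Trp− members.

Fourth, I will use PCR across the junctions to confirm both the deletion and the integrated copy. Primers inside HOF1 would give a product in every segregant, so they would not distinguish the genotypes.

Finally, I will grow three confirmed isolates from different tetrads overnight in YPD, freeze them in 15% glycerol at −80°C, and enter their genotypes and mating types in the strain database.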